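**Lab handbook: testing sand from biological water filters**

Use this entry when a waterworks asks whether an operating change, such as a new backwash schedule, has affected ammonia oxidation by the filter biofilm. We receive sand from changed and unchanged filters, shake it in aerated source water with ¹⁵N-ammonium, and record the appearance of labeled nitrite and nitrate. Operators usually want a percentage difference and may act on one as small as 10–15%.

1. **Never establish a difference this small from starting enrichment alone.** Biofilm releases unlabeled ammonium, which dilutes the tracer. Sand that recycles nitrogen faster can look less active with no change in oxidation. Good duplicates and straight plots will not reveal this, since the error is shared and barely bends the line.

2. **Prepare two sets of flasks per filter.** Give set A labeled ammonium and plain nitrite, and set B labeled nitrite and plain ammonium. Match the doses so that only the label's position differs.

3. **Sample immediately and about three more times.** Measure both amount and ¹⁵N fraction for nitrite and nitrate, because the calculations need each isotope's concentration. Strip nitrite from nitrate aliquots with sulfamic acid to prevent label carryover.

4. **Follow ammonium's ¹⁵N fraction in set A whenever possible.** Divide the product slope by its time average. This is the key correction: if the fraction halves exponentially, using the starting value loses over a quarter of the rate.

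5. **Calculate an independent rate from set B.** With f as the mean ¹⁵N fraction of nitrite across Δt, nitrite oxidation is R = Δ[¹⁵NO₃⁻]/(f × Δt). Ammonia oxidation equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × R. This counts both the unlabeled nitrite that accumulates and that which moves on, without relying on ammonium labeling.

6. **Balance the label.** Nitrite's lost ¹⁵N should turn up in nitrate, because other sources or sinks invalidate step 5. Also confirm that f changes measurably, since sluggish sand may give too little signal.

7. **Compare first-order constants too if ammonium is subsaturating or unequal.** Substrate supply can change rates by itself.

8. **Compare the filter difference in A and B.** An offset that varies between filters warns of unequal bias. Report a modest effect only when step 4 or 5 supports it, and never borrow a correction factor, as no general one is established. Lacking both checks, call the rates apparent and tell the operator that dilution could explain the difference.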